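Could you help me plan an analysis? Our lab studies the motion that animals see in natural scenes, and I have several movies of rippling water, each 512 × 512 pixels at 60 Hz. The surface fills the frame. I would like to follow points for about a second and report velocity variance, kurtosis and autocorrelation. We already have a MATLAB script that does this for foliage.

The usual approach is to reuse the default Kanade-Lucas-Tomasi settings, or shrink the window for locality, but on water even the default 31 pixels and three pyramid levels can yield big spurious jumps. The tracker probably confuses similar ripples. Your variance and kurtosis would come out too high and your correlations too weak.

1. Make the essential change first: set `BlockSize` to `[129 129]` and `NumPyramidLevels` to `1`. Each match then rests on many ripples and stays nearby, at the cost of speed and spatial detail.
2. Raise `MaxBidirectionalError` to `8`. A foliage cutoff of 0.25 could throw out most of your data.
3. Seed minimum-eigenvalue features at the midpoints of many intervals, tracking 32 frames each way.
4. Difference the positions and remove the pooled mean velocity. Removing each track's own mean introduces artificial anticorrelation.
5. Since these settings were judged qualitatively, try widths of 31, 65 and 129 on an excerpt. Go smaller only if jumps remain equally rare.

When reporting, note that retaining only complete tracks tends to understate variance and kurtosis.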